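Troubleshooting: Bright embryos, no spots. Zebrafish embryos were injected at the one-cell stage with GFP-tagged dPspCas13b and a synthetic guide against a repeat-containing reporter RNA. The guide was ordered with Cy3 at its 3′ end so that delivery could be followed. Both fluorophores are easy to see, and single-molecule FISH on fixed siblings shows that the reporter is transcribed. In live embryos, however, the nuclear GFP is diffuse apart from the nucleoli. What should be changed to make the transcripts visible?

The usual response is to trust the red signal and inject more complex, but Cy3 reports only delivery, and extra dPspCas13b raises background. Check the dye's position first. A PspCas13b guide runs 5′-spacer-repeat-3′, so this dye sits on the direct repeat that the protein must recognize. Cy3 there can abolish labeling, probably by disturbing folding or recognition.

1. Reorder the same spacer as 5′-Cy3-spacer-repeat-3′-OH, HPLC purified, and write "repeat unmodified" on the order. You may add 2′-O-methyl phosphorothioate to the first three spacer nucleotides, although 5′ Cy3 alone should give better contrast than a plain guide.
2. Preassemble 5.6 µM protein with 8.4 µM guide, and inject about 1 nL containing 50 ng/µL reporter plasmid.
3. Score nuclear GFP puncta, ignore the larger nucleolar aggregates, and confirm by FISH.

Evidence for this failure is limited to one dye, guide and ortholog, so include unmodified and non-targeting guides in the repeat experiment. If the unmodified guide labels and the old stock does not, the modification is the likely culprit.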